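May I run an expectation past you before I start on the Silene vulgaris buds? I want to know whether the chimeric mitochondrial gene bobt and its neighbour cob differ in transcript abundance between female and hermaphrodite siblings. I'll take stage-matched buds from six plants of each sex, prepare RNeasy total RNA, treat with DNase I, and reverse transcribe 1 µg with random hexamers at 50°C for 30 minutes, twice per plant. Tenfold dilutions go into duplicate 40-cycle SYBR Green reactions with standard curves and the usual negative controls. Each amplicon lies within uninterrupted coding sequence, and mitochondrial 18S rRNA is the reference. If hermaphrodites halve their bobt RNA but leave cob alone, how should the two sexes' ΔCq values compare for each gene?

SYBR Green reports any amplified double-stranded DNA, and these uninterrupted amplicons cannot distinguish cDNA from residual mitochondrial DNA. Contamination would compress a real difference. If DNA supplied 10% of the female bobt signal, halving the RNA would give a ratio of 0.55, or 0.86 cycles. Hiding most of the change would require DNA to rival the cDNA, which is unlikely for an expressed gene after column purification and DNase. No-RT controls at least five cycles later would limit its contribution to about 3%.

Because bobt is chimeric, primers lying wholly within its atp1-derived segment could also amplify atp1, giving a signal even without bobt RNA. Ordinary gene-specific design, using unique sequence or a chimeric junction, avoids this. Random hexamers suit both the mitochondrial messages and the rRNA reference, since they need no poly(A) tail.

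With ΔCq defined as target Cq minus 18S Cq, and 18S stable between sexes, hermaphrodites should have a bobt ΔCq about one cycle higher than females, while cob ΔCq should be the same. At 90% amplification efficiency, the bobt shift would be about 1.08 cycles. The corresponding hermaphrodite-to-female ratios are 0.5 for bobt and 1.0 for cob.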